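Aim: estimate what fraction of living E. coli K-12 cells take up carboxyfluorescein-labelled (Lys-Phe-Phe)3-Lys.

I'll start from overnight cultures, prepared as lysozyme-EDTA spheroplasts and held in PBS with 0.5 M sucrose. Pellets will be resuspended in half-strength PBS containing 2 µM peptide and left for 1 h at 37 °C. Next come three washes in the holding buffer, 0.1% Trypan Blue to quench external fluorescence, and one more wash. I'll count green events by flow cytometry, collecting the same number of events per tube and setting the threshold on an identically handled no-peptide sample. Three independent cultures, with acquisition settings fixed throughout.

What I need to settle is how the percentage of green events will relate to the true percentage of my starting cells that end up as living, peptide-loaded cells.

Your cytometer will report fluorescein associated with any particle that survives the washes and triggers an event. It cannot tell whether that particle is alive, and it cannot count cells that have disappeared.

That matters because the peptide incubation removes the sucrose. Your spheroplasts go from roughly 800 mOsm to about 150 mOsm without an intact wall to resist swelling, then spend an hour with a membrane-active peptide. Extensive lysis and leakage are likely, and returning them to sucrose won't reverse that. The survivors will be enriched for cells that never fully lost their walls. Collecting a fixed number of events hides the loss: if 10% of cells remained and 60% of those were green, you would read 60% when at most 6% of the starting cells qualified.

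Now suppose there were no uptake into living cells at all. This cationic, hydrophobic peptide could still bind ghosts and enter leaky cells, making them greener than the no-peptide control, which suffers the same shock but has no label. Trypan Blue can quench exposed label and enter damaged cells, so it will remove some of this signal. However, quenching needn't be complete, particularly after another wash, and cells that leaked and resealed may exclude the dye without being viable.

I would expect the green percentage to overestimate your true yield of living, loaded cells, probably substantially, with no fixed conversion between them. Keep 0.5 M sucrose present during loading, add a membrane-integrity stain compatible with your quencher, and use counting beads to measure recovery from the starting suspension. Then calculate intact green cells recovered divided by cells put in. To call them living, check regrowth of sorted green cells on osmotically supportive medium. If you mean uptake by ordinary K-12, use intact cells, because spheroplasting disrupts the outer membrane barrier that the peptide normally has to cross.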